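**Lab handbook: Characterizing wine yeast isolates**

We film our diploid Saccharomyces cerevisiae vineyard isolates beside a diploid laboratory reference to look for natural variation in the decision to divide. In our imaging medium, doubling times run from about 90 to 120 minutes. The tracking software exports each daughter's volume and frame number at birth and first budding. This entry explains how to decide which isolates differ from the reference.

1. **Film the reference on carbon sources spanning the isolates' growth rates.** Curves of G1 duration against birth size should overlap. This behavior is established only for doubling times of 86–124 minutes, and wild backgrounds may differ, so test an isolate too.
2. **Collect at least 100 daughters per isolate, omitting births in the last 100 minutes.** Late births would favor short G1 phases.
3. **Make ten equal-width birth-size bins where the two strains' central 80% ranges overlap.** Small newborns normally wait longer.
4. **Average the isolate-minus-reference differences in median G1 minutes across bins.** This choice matters most. Slower growth leaves the wait nearly unchanged but reduces the volume added. Scoring volume would make slow isolates seem to lack a G1/S brake, and could conceal delayed ones.
5. **Pool binwise rank-sum tests by Fisher's method, starting at P < 0.001.** Score reference replicates likewise to set a minimum effect, since false positives still pass.
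6. **Repeat hits with 300 daughters and inspect volume gain.** A real shortening should reduce gain, whereas reduced gain alone indicates slower growth.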